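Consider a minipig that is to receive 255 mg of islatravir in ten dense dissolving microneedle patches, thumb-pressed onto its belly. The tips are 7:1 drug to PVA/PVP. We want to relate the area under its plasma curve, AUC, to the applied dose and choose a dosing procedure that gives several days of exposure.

With clearance CL from intravenous data, AUC = absorbed dose / CL.

Undissolved tips leave with the patch, so absorbed dose ≤ 255 mg − R(t), where R(t) is drug remaining at removal time t.

In living minipigs, dissolution can take two days or more. Thus R(24 hours) is most of the load, and absorption is below 1%, even though one day suffices in rats.

By 48 hours, R drops to about 40% of the load, and the absorbed fraction, CL × AUC / 255 mg, reaches roughly 5–60% across animals. Therefore, use 48 hours of covered wear.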